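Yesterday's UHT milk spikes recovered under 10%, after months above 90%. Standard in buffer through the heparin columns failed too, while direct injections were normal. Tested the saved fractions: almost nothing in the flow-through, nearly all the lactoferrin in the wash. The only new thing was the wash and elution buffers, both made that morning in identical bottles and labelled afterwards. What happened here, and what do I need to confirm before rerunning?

The two buffers were almost certainly swapped when they were labelled. The lactoferrin bound normally, since the flow-through was nearly empty, but the high-salt buffer stripped it off during the wash and left little to elute. The other possibility is that the wash was made with too much salt, or that both bottles contain elution buffer.

Measure the conductivity of both before discarding anything. A buffer containing 1 M NaCl should read roughly 80 to 90 mS/cm, and the wash should be several times lower. Reversed readings confirm a swap, while two high readings point to a preparation error. Without a meter, weigh 1 mL of each, as the 1 M salt buffer will be about 30 to 40 mg heavier. If both look right, check their pH against the method and review the weighing record, then consider whether they were applied in the wrong order.

Remake both in bottles labelled beforehand, and take a blank and a standard in buffer through fresh columns, keeping the fractions. Once recovery is back above 90% with a clean wash, rerun the milk from fresh portions with a spike. Treat all of yesterday's results as invalid, along with anything else that used those bottles.

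Different coloured caps and a conductivity check on each new batch should stop it happening again.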